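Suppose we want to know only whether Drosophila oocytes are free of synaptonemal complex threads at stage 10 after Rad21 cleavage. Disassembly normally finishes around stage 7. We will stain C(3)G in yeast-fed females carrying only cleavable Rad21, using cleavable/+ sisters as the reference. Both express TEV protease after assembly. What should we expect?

The reference is partly treated, which can conceal an effect by shifting the baseline towards it. Drug solvents do this when they ease an infection in control mice. Likewise, cutting one allele's Rad21 can bring disassembly forward despite a wild-type copy. Laboratories differ on this, so a timing experiment should check these sisters, as a partial-loss group, against protease-free flies.

To mislead us here, though, that shift would have to change the reference at stage 10. Whether the sisters lose their threads at stage 5 or stage 7, they have none by then. Keep them as the reference and expect both groups to lack threads, counting any residual centromeric dots as complete disassembly.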